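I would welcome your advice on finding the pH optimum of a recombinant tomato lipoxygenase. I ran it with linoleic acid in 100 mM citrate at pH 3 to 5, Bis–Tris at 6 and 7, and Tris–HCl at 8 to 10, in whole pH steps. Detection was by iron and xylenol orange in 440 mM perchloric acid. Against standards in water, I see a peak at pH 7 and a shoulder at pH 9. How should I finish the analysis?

Your readings arise when hydroperoxide oxidizes ferrous iron and the resulting ferric iron forms a colored complex with the dye. How much color develops also depends on the sample's buffer and pH, although the final mixtures are all strongly acidic. In Tris, expect something like a doubling between pH 8 and 10. Standards in water miss this, so your shoulder could be an artifact, and the peak could move.

Make a hydroperoxide dilution series and a blank in each of your eight buffers, matching the batch and strength. Combine 30 µL portions with 150 µL of fresh reagent, wait 15 minutes at room temperature, and measure at 570 nm. Repeat the reactions and enzyme-free controls alongside them.

Obtain eight slopes from the linear regions. Divide each control-subtracted absorbance by the slope belonging to its buffer, recalculate the rates, and redraw the profile.

The cause of the effect is unsettled and the evidence rests on cumene hydroperoxide, so test recovery of a known amount of linoleic hydroperoxide at every pH before interpreting either feature.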